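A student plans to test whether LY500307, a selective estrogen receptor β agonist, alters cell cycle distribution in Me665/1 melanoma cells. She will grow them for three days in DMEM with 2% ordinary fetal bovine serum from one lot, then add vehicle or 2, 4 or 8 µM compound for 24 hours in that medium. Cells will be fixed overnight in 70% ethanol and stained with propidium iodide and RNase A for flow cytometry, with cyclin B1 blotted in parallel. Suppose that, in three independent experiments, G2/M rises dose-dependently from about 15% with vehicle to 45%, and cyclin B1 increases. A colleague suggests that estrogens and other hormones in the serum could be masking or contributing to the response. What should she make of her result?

Let's put rough numbers on the serum first. Fetal bovine serum typically contains tens of picograms of estradiol per millilitre, so at 2% we have a few picomolar at most, some of it protein-bound. We are adding about a million times more agonist. Phenol red, if present, adds weak estrogenic activity, but it and all the serum hormones are the same in the vehicle wells. They could nudge the baseline or the cells' sensitivity, but a constant background can't itself produce a dose-dependent rise from 15% to 45%, and it evidently hasn't masked one.

Now we follow the cells through handling. Ethanol can clump them, and two G1 cells stuck together carry the DNA of one G2 cell. To explain this result, though, doublets would have to make up roughly a third of events, specifically at the high dose. Ordinary pulse-width gating removes most of them, and cyclin B1 rises in lysates that never met the fixative, RNase or dye. The two readouts support each other.

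Finally, what else does the compound do? LY500307 activates estrogen receptor β at around nanomolar concentrations, so at 2–8 µM we can't assume it remains selective. Action on another target, including the mitotic machinery, is a real possibility. That limits what we can say about mechanism, but her question was whether the compound changes cell cycle distribution.

She should conclude that LY500307 causes dose-dependent G2/M accumulation in Me665/1 cells under these conditions, consistent with an arrest or delay there. She doesn't need to repeat it in charcoal-stripped serum to support that, and stripping would also remove lipids and growth factors that affect cycling. If she later wants to attribute the effect to receptor β, she will need receptor knockdown or knockout, while phospho-histone H3 staining would distinguish G2 from mitosis.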